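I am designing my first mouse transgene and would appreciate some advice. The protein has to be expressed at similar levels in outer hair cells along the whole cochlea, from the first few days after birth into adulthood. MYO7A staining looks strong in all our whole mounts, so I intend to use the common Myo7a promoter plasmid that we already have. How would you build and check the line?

Change the promoter before you clone anything. That fragment reports only the canonical Myo7a transcript, while your antibody sees several isoforms together. Expect strong expression in inner hair cells, but weak apical, scattered middle and essentially no basal expression in outer hair cells. The basal cells seem to use a different transcription start. Because the gradient belongs to the native isoform and persists with age, insulators, generic introns, extra founders and waiting are unlikely to help.

Here is the plan I would follow.

1. Build CAG, a loxP-flanked stop, your coding sequence and polyA, in that order.
2. Activate it with an early driver such as Gfi1-Cre or Atoh1-Cre. Myo15-Cre begins around day 4 and prestin drivers are also postnatal, so they could miss your earliest window.
3. At each experimental age, image the apex, middle and base with the same settings.
4. Count positive cells and divide transgene intensity by MYO6 staining. Score outer hair cells on their own, since bright inner hair cells cannot vouch for them.

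These drivers are customary choices with no guarantee of uniformity, so accept a line only after seeing its basal outer rows.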